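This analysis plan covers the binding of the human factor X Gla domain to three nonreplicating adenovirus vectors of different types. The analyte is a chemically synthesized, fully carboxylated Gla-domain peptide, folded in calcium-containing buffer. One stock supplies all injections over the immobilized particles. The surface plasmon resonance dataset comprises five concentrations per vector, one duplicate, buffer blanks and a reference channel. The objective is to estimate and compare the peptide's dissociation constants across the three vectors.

Analyze the curves as collected, using the standard kinetic workflow. Subtract reference and blank responses, fit each vector's series globally to a 1:1 model, and calculate KD = koff/kon wherever the fit is adequate. No repeat with inhibitor-treated analyte is required. GGACK treatment and dialysis are warranted when factor X comes from plasma, because accompanying factor Xa can interfere selectively with certain adenovirus types. This synthetic peptide has neither a plasma origin nor a protease domain. Compare the constants directly, with their uncertainties, and report them as affinities of the isolated domain.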